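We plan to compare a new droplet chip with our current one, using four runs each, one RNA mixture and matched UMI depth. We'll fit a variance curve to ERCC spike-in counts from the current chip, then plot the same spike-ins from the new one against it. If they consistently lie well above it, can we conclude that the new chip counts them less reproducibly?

Best answer: Whenever a fitted rule is reused, I ask whether its subject has changed. In molecular simulation, a charge correction tuned on small alcohols weakens glucose's hydrogen bonds when carried over. Spike-in curves can also travel badly, overstating technical noise in endogenous genes, which can be nearly Poisson after depth correction. Labs disagree about that, so people hunting variable genes should check a Poisson baseline on uniform RNA.

But the trouble needs two kinds of molecule, and you are comparing the same spike-ins with themselves. Any noisiness peculiar to them is on both sides. So yes, that conclusion would follow. Fit your curve as planned and report the excess across the four runs.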